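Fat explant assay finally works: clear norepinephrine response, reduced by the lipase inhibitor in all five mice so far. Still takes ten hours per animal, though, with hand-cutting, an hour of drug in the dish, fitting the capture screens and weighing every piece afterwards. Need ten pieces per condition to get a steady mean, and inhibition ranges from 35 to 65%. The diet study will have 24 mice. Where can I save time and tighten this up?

I'd first try putting more tissue into fewer measurements, since variation between pieces is probably why you need ten. If you have an Oroboros or similar chamber, pool pieces, starting around 30 to 50 mg of white fat or 2 to 5 mg of brown. That removes the screens and most weighing, but check it against your current method in two or three mice.

If you're staying with plates, I'd make these changes:

- Cut with a 2 mm biopsy punch from an even slice of the same depot region, and randomize pieces across conditions.
- Fit the screens first, then overlap the drug hour with equilibration and cartridge calibration.
- Express each response relative to its own baseline and skip individual weights, provided your existing data show that the inhibitor leaves baseline alone. Keep a pooled weight per condition, since diet may shift it.
- Run two mice per day, one from each diet, sharing plates if wells allow.

Inhibition of 35 to 65% across five mice is respectable, and some of that spread will be biological. Resample your existing data using four, six and eight pieces to see when the spread between mice worsens. The mouse is your replicate, so six may well be enough. Try the final protocol on one obese mouse first, as its fat will be more fragile and buoyant.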